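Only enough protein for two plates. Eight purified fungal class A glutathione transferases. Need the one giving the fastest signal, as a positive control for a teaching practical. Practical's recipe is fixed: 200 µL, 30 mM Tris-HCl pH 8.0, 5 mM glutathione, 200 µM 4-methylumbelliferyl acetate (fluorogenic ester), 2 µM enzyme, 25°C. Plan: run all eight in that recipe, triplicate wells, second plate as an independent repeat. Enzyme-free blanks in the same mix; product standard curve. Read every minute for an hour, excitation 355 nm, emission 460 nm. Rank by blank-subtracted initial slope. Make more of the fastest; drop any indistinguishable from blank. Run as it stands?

The aim is to find the enzyme giving the fastest signal in one fixed recipe. The screen therefore needs to reproduce that recipe, separate enzymatic from background signal, and resolve the early rates.

The first requirement is met directly. An enzyme might be inhibited by 5 mM glutathione, unsaturated at 200 µM ester, or poorly suited to this substrate, but it would have the same handicap in the practical. Dropping it is correct for this purpose.

Background is expected, because the ester hydrolyses at pH 8 and glutathione can attack it directly. The blanks contain the same buffer and glutathione, so both routes are measured. An enzyme that cannot outrun them would make a poor positive control.

Detection is suitable. The product, 4-methylumbelliferone, has a pKa near 7.8, so a substantial fraction is in the strongly fluorescent form at pH 8. That fraction is common to all wells, and the standard curve reveals the usable signal range.

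Substrate depletion needs an estimate. With 200 µM ester and 2 µM enzyme, there are 100 turnovers available. At one turnover per minute, the first tenth is consumed in ten minutes, giving ample points. At tens per minute, the trace would bend within the first few reads. However, such an enzyme would show an early plateau far above the blank and would be obvious from its trace. Any candidates too fast to separate would serve the class equally well.

Finally, 24 enzyme wells leave ample room for blanks and standards on a 96-well plate, and the second plate tests whether the ranking repeats. None of these risks justifies spending scarce protein on a different design. Run it as it stands.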